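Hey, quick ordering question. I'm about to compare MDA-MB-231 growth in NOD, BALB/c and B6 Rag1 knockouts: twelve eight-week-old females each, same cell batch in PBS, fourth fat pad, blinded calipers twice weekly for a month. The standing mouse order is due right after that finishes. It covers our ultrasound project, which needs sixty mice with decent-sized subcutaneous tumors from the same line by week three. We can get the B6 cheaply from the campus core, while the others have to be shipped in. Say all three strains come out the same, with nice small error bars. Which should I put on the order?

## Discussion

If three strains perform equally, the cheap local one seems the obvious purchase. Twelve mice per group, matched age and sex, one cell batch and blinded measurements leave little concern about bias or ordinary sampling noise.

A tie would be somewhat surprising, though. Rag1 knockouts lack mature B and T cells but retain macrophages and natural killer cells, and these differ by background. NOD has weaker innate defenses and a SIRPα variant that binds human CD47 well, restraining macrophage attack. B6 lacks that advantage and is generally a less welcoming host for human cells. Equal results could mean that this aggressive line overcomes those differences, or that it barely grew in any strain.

The absolute volumes will settle that. But suppose all three grow well. Would the line have overcome those differences everywhere, or only where it was placed?

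The comparison is in the fat pad, while the sixty mice need tumors under the skin. The fat pad is a breast tumor's natural site, and its support might compensate for an unwelcoming host. That explanation is a guess, but the risk remains: strains can tie in the fat pad while B6 tumors lag well behind NOD tumors in the flank. Small error bars say nothing about a site that was never tested, and you could end up with sixty cheap mice whose tumors are too small at week three.

Add subcutaneous flank groups to the comparison now. Randomize mice within each strain to the two sites, matching sex, age, cell batch and dose, and compare volumes at day 21. Order B6 only if its flank tumors reach the size you need. If the order comes due without flank data, choose NOD.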